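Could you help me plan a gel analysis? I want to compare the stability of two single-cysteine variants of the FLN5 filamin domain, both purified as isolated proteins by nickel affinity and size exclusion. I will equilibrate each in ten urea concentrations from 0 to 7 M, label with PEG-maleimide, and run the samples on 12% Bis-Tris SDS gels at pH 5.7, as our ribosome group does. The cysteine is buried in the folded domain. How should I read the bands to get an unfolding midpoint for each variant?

You can use the ordinary analysis and expect each species to run level across the gel.

Your gel system does call for extra care with stalled ribosome complexes. In SecM-stalled E. coli complexes carrying FLN5, the peptidyl-tRNA runs lower after incubation at intermediate urea concentrations, so people run RNase A-digested portions alongside and follow the band from lane to lane. That shift depends on the attached tRNA. Your proteins are isolated and have none, so a digest would tell you nothing.

1. Equilibrate equal amounts of protein at each urea concentration. Remove any thiol reducing agent beforehand, since it would consume the maleimide.
2. Label every sample with the same PEG-maleimide concentration, for the same time and at the same temperature. Quench with excess DTT before adding SDS, so that cysteines exposed by the detergent are not labelled.
3. Run each series with a size marker and a sample that received no PEG-maleimide. This sample marks the full-length, unlabelled protein.
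4. Image without saturating the signal. Place one straight row of boxes over the unlabelled band and another over the slower, PEGylated band, and subtract local background.
5. Calculate the labelled fraction in each lane as L/(L + U), where L and U are the labelled and unlabelled signals.
6. Plot that fraction against urea and fit the transition with both baselines. Use the whole range, because the cutoff of about 3 M used for stalled complexes concerns ribosome dissociation, and you have no ribosomes.

If a band appears below the full-length, unlabelled protein, suspect proteolysis or truncation and check the preparation. If a whole row bends together with the dye front, rerun the gel. Otherwise, keep your boxes level and compare the two apparent midpoints obtained under identical labelling conditions.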